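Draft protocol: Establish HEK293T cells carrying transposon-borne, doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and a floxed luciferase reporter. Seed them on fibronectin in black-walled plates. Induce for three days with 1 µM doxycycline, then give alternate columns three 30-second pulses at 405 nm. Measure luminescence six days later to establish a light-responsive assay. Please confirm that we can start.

Comments: The draft asks each protein to be cut in two places before it can work. Partial reactions compound in such designs, because a molecule that completes only one remains restrained.

Here either surviving ERT2 could keep Cre cytoplasmic, leaving lit columns no brighter than dark ones and suggesting a faulty lamp. This construct can photoconvert without recombining in stable, inducible cells. Incomplete cleavage is a plausible cause, but so is the absence of Cre's first 16 residues in the failing version. The replacement below works but has some leak, which strong, prolonged induction would worsen. Revise as follows.

1. Build Cre-PhoCl-ERT2-ERT2 with full-length Cre and a free N-terminus, so that one cleavage sheds both anchors.
2. Join the ERT2 domains with about seven glycine-serine residues.
3. Shorten induction to 24 hours, titrate from 2-10 nM doxycycline, and wash out.
4. Illuminate promptly at 0.5 mW/mm², spacing the three pulses four hours apart.
5. At five to six days, compare untreated, light-only, doxycycline-only and doubly treated wells, and keep the dose with the best background-subtracted light-to-dark ratio and adequate signal.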